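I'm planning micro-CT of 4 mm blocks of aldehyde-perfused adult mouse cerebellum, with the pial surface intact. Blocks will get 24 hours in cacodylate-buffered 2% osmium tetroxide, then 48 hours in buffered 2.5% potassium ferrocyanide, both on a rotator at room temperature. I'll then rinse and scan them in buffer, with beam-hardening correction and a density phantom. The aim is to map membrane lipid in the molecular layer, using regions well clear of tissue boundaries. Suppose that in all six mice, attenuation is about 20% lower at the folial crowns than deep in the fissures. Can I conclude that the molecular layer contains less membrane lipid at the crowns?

Attenuation here mainly reports retained osmium, which tracks membrane lipid only if the regions compared have undergone equivalent chemistry. Crowns face the bath, whereas molecular layer deep in a tightly apposed fissure is supplied largely by diffusion through tissue. Rotation stirs the bath but does not remove that difference in depth.

Partial-volume effects are dealt with by sampling clear of boundaries. Beam hardening is corrected, and any residual cupping would tend to make the outer tissue brighter. Incomplete osmium penetration would likewise favour the crowns. Neither explains a deficit there, which makes a biological reading tempting.

However, the second bath also arrives from outside. For 48 hours the block sits in ferrocyanide with no fresh osmium. Ferrocyanide changes the oxidation state and coordination of deposited osmium and can plausibly convert some into soluble species that wash out. Crowns meet it first, are exposed longest and have the shortest path for losing metal to the bath. Deep tissue is reached later and retains mobile osmium longer, including during the rinse. This could produce lower crown attenuation with identical lipid content, over distances much greater than a boundary exclusion margin. Whether the loss would reach 20% under these conditions is uncertain, but its direction matches and nothing in the design excludes it. The phantom calibrates attenuation alone, and six mice would reproduce the same artefact because they share the same geometry.

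The risk of a processing gradient is therefore too serious to conclude that crowns contain less membrane lipid. The comparison should instead be made in thin sagittal slices, cut before staining so that crowns and fissures have equal access to both solutions, and scanned after osmium as well as after ferrocyanide. A crown deficit present at both stages in those slices would support a real difference in lipid.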